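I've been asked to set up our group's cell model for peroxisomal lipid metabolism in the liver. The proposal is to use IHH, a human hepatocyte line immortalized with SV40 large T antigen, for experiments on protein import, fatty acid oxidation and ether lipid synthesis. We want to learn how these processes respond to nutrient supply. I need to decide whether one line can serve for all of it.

Before anything else, I'll stain our IHH stock for peroxisomal thiolase as well as catalase, with HepG2 cells beside it as a positive control. Catalase and β-oxidation alone won't do. IHH cells can pass both checks while failing to import proteins with peroxisomal targeting signal 2 (PTS2) and being markedly deficient in plasmalogens and phytanic acid α-oxidation. That knowledge rests on a lone IHH-A5 stock, so ours could go either way.

Next I'll measure plasmalogens in both lines against control primary skin fibroblasts, whatever the images show. HepG2 can have next to no plasmalogens, so it isn't an automatic fallback for ether lipids.

Then I'll assay each remaining pathway we need. The usual checks still hold for catalase import and for β-oxidation of C26:0 and pristanic acid, which the defect spares.

If our stock is affected and we have to keep it, I can try co-transfecting PEX7 cDNA with PTS2-GFP and looking for fluorescent puncta after three days. The evidence that this restores import in these cells is only qualitative, and neither lasting import nor metabolic recovery is established. I'd measure α-oxidation and plasmalogens before calling them corrected.

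Why can one organelle pass some tests and fail others? It has separate import receptors, and affected cells have lost PEX7, the one for PTS2. Thiolase, alkyl-DHAP synthase for plasmalogen synthesis and phytanoyl-CoA hydroxylase for α-oxidation all depend on it. Catalase takes the PTS1 route and gets in regardless.

So if both stains are punctate, our stock probably lacks the defect, and I'll use it for each pathway that checks out. If only thiolase is diffuse, PTS2 import and α-oxidation go to HepG2, and ether lipid work goes to control fibroblasts, accepting that they aren't liver cells.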